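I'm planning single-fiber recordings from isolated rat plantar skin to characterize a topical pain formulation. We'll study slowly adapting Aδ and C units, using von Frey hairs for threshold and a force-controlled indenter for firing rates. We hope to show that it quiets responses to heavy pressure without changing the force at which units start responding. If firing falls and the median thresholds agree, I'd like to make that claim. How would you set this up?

The usual approach is to compare filament medians and treat a match as no change. Its flaw is that filaments sample only a few forces, so different thresholds can yield the same median. In mouse skin-nerve recordings, treatments can cut firing while those medians stay equal. The concern that this conceals a shift comes from how filaments work, with no direct comparison of methods behind it, but you should assume the same ambiguity in rats.

Program your indenter for a continuous ramp. This detects threshold increases in slowly adapting fibers of mouse glabrous skin, so take the mouse settings as starting values: a flat, circular 0.8 mm tip, loaded from 0 to 100 mN over 10 seconds. Extend the range if your control units need it, then use identical settings in both groups.

Define threshold as the force at the first spike, and measure firing with separate steps. Choose a meaningful shift in advance and estimate the formulation-minus-vehicle difference for each fiber class. Make your claim only for classes in which firing falls and the confidence interval excludes that shift.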